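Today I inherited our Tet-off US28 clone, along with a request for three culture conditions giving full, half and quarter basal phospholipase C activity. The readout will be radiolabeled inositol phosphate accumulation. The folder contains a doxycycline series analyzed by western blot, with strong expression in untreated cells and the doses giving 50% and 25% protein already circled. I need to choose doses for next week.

The circled doses would probably give me three rather similar signals. US28 can act as if it has a large receptor reserve with no ligand present, so much of the protein is dispensable for this readout.

I should work backward from the activity I want. Rearranging S = R(1 + K)/(R + K) gives R = SK/(1 + K − S), where S is relative signal, R is relative protein, and K is the expression at half the plateau. With a provisional K of 0.1, half activity needs about 8% of the protein and quarter activity about 3%.

Those targets are loose, since K is poorly established and the equation may underpredict signal at very low expression. I will first test zero and 1–1000 pg/ml doxycycline, measuring protein and signal side by side. Faint bands will need longer exposures and a lysate dilution ladder. I will normalize counts to total incorporated label and subtract receptor-negative cells, since even fully repressed cells may signal. Then I can pick the doses by interpolation.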